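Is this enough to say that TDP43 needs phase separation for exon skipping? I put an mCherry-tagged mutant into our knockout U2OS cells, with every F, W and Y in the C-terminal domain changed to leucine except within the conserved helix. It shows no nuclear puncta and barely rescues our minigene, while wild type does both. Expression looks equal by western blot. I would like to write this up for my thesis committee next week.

TDP43's aromatic types do different jobs, so your mutant cannot establish that. The two tryptophans flanking the helix support skipping, and losing them hurts splicing even when droplets remain. Keeping the helix does not prevent this.

Use a smaller substitution: change only the disordered segments' phenylalanines to serine. This blocks condensation and largely preserves splicing. Test it beside a tryptophan-only mutant at matched per-cell expression, checking both puncta and skipping. If it rescues without condensing, that outweighs your broad mutant's failure, though submicroscopic assemblies remain possible.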